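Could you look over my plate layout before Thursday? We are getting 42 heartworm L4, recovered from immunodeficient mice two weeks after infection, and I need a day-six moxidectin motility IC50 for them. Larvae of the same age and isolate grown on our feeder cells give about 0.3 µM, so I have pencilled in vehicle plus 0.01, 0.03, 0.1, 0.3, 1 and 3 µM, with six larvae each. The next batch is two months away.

Move the series up, because your larvae may keep moving in every well. Cultured L4 stay motile but are stunted, which probably makes them easier to paralyse. For mouse-reared L4, expect an IC50 in the tens of micromolar, over a hundred times higher. Use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM. Check beforehand that the top doses stay dissolved in complete medium, and match the vehicle to the highest solvent level. Evidence for the exact shift is thin, so run cultured larvae alongside to measure it.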